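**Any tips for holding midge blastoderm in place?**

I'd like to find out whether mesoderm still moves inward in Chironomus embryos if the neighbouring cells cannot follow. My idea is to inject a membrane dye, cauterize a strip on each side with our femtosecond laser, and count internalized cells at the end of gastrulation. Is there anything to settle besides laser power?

Yes, settle the focal depth, and film the whole process. In Drosophila gastrulae, a cautery placed 2–5 μm under the tissue surface restrains the cells for a while and then comes loose. One placed where the cells touch the vitelline membrane can last through invagination. That is practical know-how without a side-by-side test behind it, but assume it for your midges. A final count alone cannot distinguish mesoderm that overcame restraint from mesoderm that was set free.

Find that contact surface afresh as you move along the curved egg. A starting dose is 40 ms per spot at 200 mW at the back aperture, borrowed from flies on a 1,030 nm, 50 MHz system with a 25×/1.1 NA objective. Take frames every 15–20 s and search kymographs for slipping or tearing.

Since the species is different, give several embryos one interface strip and one deeper strip, alternating sides. Expect the deeper one to go first, and adjust dose and strip position if it doesn't. Then burn both experimental strips at the interface, and count cells internalized while both hold.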